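A cell biologist would naturally assume that a drug which stimulates autophagy, the cell's recycling process, must raise its marker, LC3. But autophagy also destroys LC3. In cells already recycling briskly, a good drug can lower the marker, and blocking degradation prevents that fall. How much you find depends on disposal as well as supply.

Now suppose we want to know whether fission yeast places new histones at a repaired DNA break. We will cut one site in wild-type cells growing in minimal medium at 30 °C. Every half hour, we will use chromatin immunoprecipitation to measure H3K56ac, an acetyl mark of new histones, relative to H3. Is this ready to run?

We too are reading supply from what remains, and anything cleared promptly will seem scarcely to have been supplied. The acetyl mark is our LC3, and deacetylases do the disposing. A flat trace could persuade us that no new histones came.

In budding yeast, the sirtuin deacetylases appear to strip this mark so quickly that the trace stays roughly level, even with the damage checkpoint active. A rise shows only when they are inhibited, and it is brief. For fission yeast that is a suspicion, so test it. Add parallel cultures with nicotinamide before reassembly starts, trying the budding yeast dose of 25 mM. Sample closely as the repair product appears, and include an uncut locus. If removal is hiding deposition, you should see a rise only in treated cells, and only at the break.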